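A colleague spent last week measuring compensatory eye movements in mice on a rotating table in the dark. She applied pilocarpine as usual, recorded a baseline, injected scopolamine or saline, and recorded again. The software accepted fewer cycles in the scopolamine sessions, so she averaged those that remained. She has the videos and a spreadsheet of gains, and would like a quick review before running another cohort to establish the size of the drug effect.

These gains come from software that locates the pupil in each frame, converts its movement into rotation, and divides eye amplitude by table amplitude. When a pupil grows so wide that the lids hide its edge, cycles are lost or distorted. Pilocarpine ordinarily prevents this by stimulating the sphincter's muscarinic receptors, but scopolamine blocks them. She should inspect the rejected frames for oversized pupils and treat the present averages as provisional.

For the next cohort, the essential repair is to weaken the adrenergic dilator too. She should supplement pilocarpine with brimonidine 0.2%/timolol 0.5%, whose brimonidine suppresses noradrenaline release. Both preparations belong in all sessions, including new baselines and saline controls, so that only the injection differs. Escalating pilocarpine or substituting carbachol would keep her dependent on blocked receptors and add systemic risk.

Dosing needs a pilot under scopolamine in darkness. An unvalidated first attempt is 1–2 μL of the combination product on the recorded eye at injection, and as much 1–2% pilocarpine five minutes afterward, with each overflow wicked away. She can record roughly 15 minutes later, aiming to stop within 90 minutes of injection, and retain the minimum dose that works throughout. Since the improvement is reported without comparative pupil data, she should measure it herself, especially above 0.3 mg/kg scopolamine.

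She should also compare old and new drops in saline mice while following temperature and alertness, because brimonidine can be sedating and timolol slows the heart. Each group's calibration needs correcting for logged pupil diameter.

With a 25°/s peak at 0.2–1 Hz, control gains of around 0.5–0.9 are reasonable. A fall by half under scopolamine may be real even once tracking is sound. A fall of about a tenth can come from repetition alone, so groups must be compared at equal elapsed times.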